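A plant receptor re-engineered to recognise the chemical mandipropamid still responds faintly to high doses of its original hormone, probably through leftover affinity. Cells carrying both the natural and engineered receptors therefore lack two fully independent switches.

Similarly, a potent enzyme can slow yeast growth from a repressed gene, and its disabled mutant can do so when abundant. Slight leakage and slight catalysis are probably responsible. Nominally inactive parts can still drive an outcome.

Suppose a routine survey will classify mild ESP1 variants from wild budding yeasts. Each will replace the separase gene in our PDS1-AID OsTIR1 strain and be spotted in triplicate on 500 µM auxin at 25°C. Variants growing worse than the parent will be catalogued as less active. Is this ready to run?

The scoring counts degraded securin as absent, just as those experiments count a repressed gene as silent. Yet 10–20% can remain, probably enabling separase without restraining it. In this system, that can make excess activity the cause of sickness, so the catalogue could come out backwards. Substituting pds1Δ is no cure, since both allele classes can worsen it. Calibrate first:

1. Transform the parent with centromeric wild-type ESP1 or empty vector.
2. Spot both at an auxin dose giving poor but measurable control growth.
3. If extra ESP1 hurts, list worse growers as more active and better growers as less active.
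4. If it rescues, keep the original scoring. If it does nothing, leave variants unclassified.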